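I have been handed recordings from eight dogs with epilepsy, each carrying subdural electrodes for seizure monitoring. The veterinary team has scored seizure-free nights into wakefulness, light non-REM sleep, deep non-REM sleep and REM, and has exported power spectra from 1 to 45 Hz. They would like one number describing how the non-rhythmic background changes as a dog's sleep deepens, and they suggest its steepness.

Steepness could mislead me, because intracranial spectra usually run fairly flat and then bend downward. If that knee moves lower, more of my range lies on the falling part, and a fitted line steepens even though the fall itself is unchanged.

I'll inspect the log-log plots and fit log10 P(f) = b − log10(k + f^χ), with peaks for the rhythms. The team's one number will be knee frequency, k^(1/χ).

In human intracranial recordings, the knee sits much lower in deep sleep than in lighter sleep or REM, while χ is nearly the same in all three. So I shouldn't expect χ to peak in deep sleep as broadband slopes do, or in REM as 30–45 Hz slopes often do.

That evidence is exploratory, and dogs may differ. To check, I'll refit each state with k = 0, compare the models by BIC, and flag knees outside 1–45 Hz. I'll report both exponents beside the knee. If the line steepens while the knee drops and χ holds, I'll call it a knee shift.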